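Living cells react to being prepared, and the reaction can pass for their normal behaviour. Tissue separated into cells for RNA sequencing switches on stress genes, even on ice. Anyone who treats the cold sample as undisturbed credits the animal with expression that the procedure caused.

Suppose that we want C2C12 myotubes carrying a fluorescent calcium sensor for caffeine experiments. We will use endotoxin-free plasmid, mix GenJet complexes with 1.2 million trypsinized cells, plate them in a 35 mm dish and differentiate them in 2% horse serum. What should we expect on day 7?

These cells, too, are disturbed just before they must behave normally, and stress tends to displace productive work. Detachment and concentrated polymer correspond to tissue digestion, and probably hinder fusion. Expect many rounded cells and a few small, dim myotubes, which could get a good sensor discarded. Although the manufacturer recommends suspension, transfect attached cells whenever you need myotubes.

1. Grow myoblasts to about 95% confluence in a 35 mm dish.
2. Mix 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM, and leave for 15 minutes.
3. Replace the growth medium with another 200 µL serum-free DMEM, add the complexes, and incubate for 20 minutes at 37°C.
4. Add 2 mL warm growth medium. After 3.5 hours, rinse and switch to differentiation medium.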